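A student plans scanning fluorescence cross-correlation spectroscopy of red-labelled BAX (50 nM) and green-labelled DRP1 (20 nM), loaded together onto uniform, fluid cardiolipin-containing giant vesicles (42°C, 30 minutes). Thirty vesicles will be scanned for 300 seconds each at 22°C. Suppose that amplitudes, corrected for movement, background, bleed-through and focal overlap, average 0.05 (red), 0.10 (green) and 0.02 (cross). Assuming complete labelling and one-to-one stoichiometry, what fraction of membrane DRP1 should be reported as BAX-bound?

Consider what a DRP1 molecule goes through here. It binds cardiolipin and spends half an hour at 42°C, while the warmth activates BAX and drives it into the same bilayer. The sample then cools to 22°C. Inserted BAX should stay put, and the membrane remains fluid, so the proteins can keep diffusing and meeting. Cooling could shift their affinity, which makes this a measurement at 22°C after heat activation, but it gives no reason to expect the complexes to vanish.

During scanning, each molecule is illuminated only briefly as it crosses the scan line. Bleaching one partner would make a complex look unbound, but the exposure is intermittent and the rest of the vesicle replenishes the observed patch. A substantial error would require appreciable depletion, visible as falling intensity over the 300 seconds, and is unlikely at ordinary scanning powers.

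Both proteins can also self-assemble, which would weight the amplitudes towards bright oligomers. That limits how literally the number can be taken, but your stated one-to-one model sets it aside, and nothing in these amplitudes contradicts that model.

Each autocorrelation amplitude is the inverse of the particle number, giving 20 red and 10 green particles in the observation area. The number of complexes is 0.02/(0.05 × 0.10), or 4. The student should therefore report that 40% of membrane DRP1 is BAX-bound under the stated assumptions, which is the cross amplitude divided by the red amplitude. The corresponding fraction of membrane BAX bound to DRP1 is 20%, and the loading concentrations enter neither calculation.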